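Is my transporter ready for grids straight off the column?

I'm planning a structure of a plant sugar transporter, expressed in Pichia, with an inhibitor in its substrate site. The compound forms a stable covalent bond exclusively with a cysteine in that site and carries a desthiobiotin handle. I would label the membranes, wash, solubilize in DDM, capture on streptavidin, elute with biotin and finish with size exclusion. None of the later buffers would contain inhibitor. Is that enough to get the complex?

It is. You are purifying by a handle on the inhibitor, so a transporter gets captured because it carries the drug, and the stable bond keeps the drug there afterward. Unlabeled copies go into the flow-through. Inefficient labeling would cost you yield while leaving the occupancy of the recovered protein intact.

The time to worry is when a noncovalent ligand goes in during extraction and the purification selects only for protein. Truncated human VMAT2 from Pichia is the known example: reserpine added that way pushes part of it into a host oxidase complex that comes out unliganded. Not every lab sees the same thing, so people doing that preparation should redose the pure protein and assay their own occupancy. Whether the cause there is weak loading, dissociation or enrichment of empty molecules, your design excludes all three.

So label, wash away the excess compound so that it doesn't compete for streptavidin, and run your two columns. Check the peak on a gel as you normally would, concentrate it, and freeze it without adding more inhibitor.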